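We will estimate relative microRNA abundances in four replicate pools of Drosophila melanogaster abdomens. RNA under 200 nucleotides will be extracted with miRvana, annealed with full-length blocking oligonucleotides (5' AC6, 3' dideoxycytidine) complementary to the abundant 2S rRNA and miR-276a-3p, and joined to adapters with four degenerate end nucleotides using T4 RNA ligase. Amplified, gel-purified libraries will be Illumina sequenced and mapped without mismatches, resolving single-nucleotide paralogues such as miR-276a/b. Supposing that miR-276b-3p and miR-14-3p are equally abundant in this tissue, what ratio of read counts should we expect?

Equal abundance gives equal reads only if both microRNAs survive each step equally well. Both are about 22 nucleotides long, so they should be recovered similarly in the small RNA fraction.

Their paths separate at annealing. The blocker is fully complementary to miR-276a-3p, and miR-276b-3p differs from that sequence at just one internal position. It can therefore pair with the blocker at about 21 of 22 positions, including both ends. One mismatch lowers the melting temperature by roughly 5 to 10 °C, from somewhere around 55 to 60 °C. To escape, miR-276b-3p would need that duplex to be unstable during ligation, which usually runs at 16 to 28 °C, far below its melting point. Competition from miR-276a-3p offers little protection, because effective blocking requires excess oligonucleotide. Most miR-276b-3p should thus enter ligation in a duplex that is a poor substrate for adapter joining, while the unrelated miR-14-3p remains free.

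Ligase sequence preference could also skew the ratio. The degenerate adapter ends reduce this, leaving perhaps a two- or threefold bias in either direction, which is probably much smaller than the effect of blocking.

Molecules lacking either adapter are not amplified and never reach the sequencer. Mapping without mismatches distinguishes the paralogues among surviving reads but cannot restore those lost earlier. All four pools would share the loss and could agree closely.

The expected miR-276b-3p to miR-14-3p ratio is therefore far below 1:1, roughly 1:10 to 1:100, with the exact value depending on blocker excess and annealing conditions. That would not indicate low miR-276b expression. To measure it, libraries should be prepared with only the 2S blocker and sequenced more deeply. An equimolar synthetic mixture of the two microRNAs, processed with and without the miR-276a blocker, would separate this depletion from residual ligation bias.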